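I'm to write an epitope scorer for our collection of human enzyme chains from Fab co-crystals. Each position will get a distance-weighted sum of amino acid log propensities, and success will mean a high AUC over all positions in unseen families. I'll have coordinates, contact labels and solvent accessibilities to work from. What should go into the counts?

These labels come from marking where a Fab touches its antigen, so the non-epitope class holds both untouched surface and core. Removing the core feels tidy, but it reduces all-position AUC, increasingly so at stricter accessibility thresholds. Fitting exposure separately won't close the whole gap. My best guess is that the table loses its ability to distinguish outside from inside, though thinner counts could play a part. I'll compute each log ratio as epitope frequency against frequency in the entire non-epitope class, core included.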